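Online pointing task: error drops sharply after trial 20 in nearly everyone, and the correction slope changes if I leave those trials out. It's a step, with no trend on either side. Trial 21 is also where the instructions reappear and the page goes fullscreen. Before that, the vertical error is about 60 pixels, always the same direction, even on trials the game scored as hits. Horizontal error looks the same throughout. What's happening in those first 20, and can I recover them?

My best bet is a coordinate offset while the page is windowed. A constant, purely vertical 60 pixels is about the size of a header or browser toolbar, and it vanishes at fullscreen. Because the game scored those trials as hits, its hit test probably used the right coordinates while your log mixed two frames, such as page coordinates for the pointer and canvas coordinates for the target. If so, people were pointing normally and the trials should be recoverable.

To check, plot logged endpoints relative to the target for trials 1 to 20, colored by hit or miss. The hits should fill a target-sized region centered about 60 pixels off. Then run the task yourself, click the exact target center before and after fullscreen, and compare the logged values. A header within the page should give everyone much the same offset, whereas toolbars vary by browser. The few people without a step may have started in fullscreen or never entered it.

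Correct each participant using the saved canvas position or window geometry if you have it. Otherwise, find the shift that best reproduces their hit and miss labels, or use the difference in median vertical error before and after the switch. That last method also removes any real change in bias, but is adequate for the slope. Check whether target size and spacing changed too, and rescale if so.

The slope changes because pooling two clusters with different means makes errors look persistent, which usually lowers estimated correction. Refit with a separate intercept for each period, dropping the pair spanning trials 20 and 21. The result should be close to the fit from trial 21 onward. If it isn't, or your test shows the visible cursor was itself displaced, treat the first 20 as practice.

For the next run, enter fullscreen before any trials, convert pointer positions to canvas coordinates using getBoundingClientRect(), and log that rectangle on every trial.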